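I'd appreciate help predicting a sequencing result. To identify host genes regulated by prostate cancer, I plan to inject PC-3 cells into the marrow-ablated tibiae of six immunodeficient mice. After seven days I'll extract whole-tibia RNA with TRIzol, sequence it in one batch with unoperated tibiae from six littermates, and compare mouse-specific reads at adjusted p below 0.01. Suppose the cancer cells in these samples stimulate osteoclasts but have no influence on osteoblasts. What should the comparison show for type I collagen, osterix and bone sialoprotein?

Type I collagen (Col1a1 and Col1a2), osterix (Sp7) and bone sialoprotein (Ibsp) largely report the number and activity of osteoblast-lineage cells in a tibia. If the cancer has no influence on those cells, it should not induce these genes. However, the groups differ in two ways, because only the injected bones have undergone marrow ablation.

Ablation is itself a powerful stimulus to bone formation. The cavity fills with clot, mesenchymal progenitors invade, and new osteoblasts lay down woven bone that is later resorbed as the marrow returns. Day seven falls near the peak of this formation phase, when osterix-positive cells are abundant and producing collagen and bone sialoprotein. Immunodeficient mice retain this repair response. Removing haematopoietic marrow also increases the osteoblasts' share of the extracted RNA, pushing the result in the same direction. As a rough estimate, the combined effect could be severalfold, readily detectable with six mice per group.

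Human collagen reads could be misassigned to the mouse, but the sequences differ enough that keeping only mouse-specific reads should make this contribution negligible beside the abundant host transcripts. That filter cannot remove the repair signal, which really comes from mouse cells. A strict significance threshold cannot remove it either.

All three markers should therefore be higher in the injected tibiae, probably passing adjusted p below 0.01, even though the cancer has no effect on osteoblasts. The increase would reflect healing and could be mistaken for a tumour-induced osteoblastic response. Identifying cancer-regulated genes requires marrow-ablated, vehicle-injected tibiae collected on day seven. Against those controls, the three markers should be approximately unchanged, while osteoclast genes such as Ctsk and Acp5 should rise.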